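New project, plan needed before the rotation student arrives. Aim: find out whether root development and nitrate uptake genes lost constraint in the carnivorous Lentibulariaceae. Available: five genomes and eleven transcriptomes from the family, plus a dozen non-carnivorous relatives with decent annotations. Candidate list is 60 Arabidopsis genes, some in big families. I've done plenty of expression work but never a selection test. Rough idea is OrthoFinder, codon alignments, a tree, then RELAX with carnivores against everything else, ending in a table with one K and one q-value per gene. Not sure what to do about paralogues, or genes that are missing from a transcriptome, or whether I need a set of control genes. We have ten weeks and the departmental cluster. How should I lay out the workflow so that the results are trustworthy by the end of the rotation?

Keep your pipeline, but add controls, tests by genus and a separate gene loss analysis, since RELAX cannot test genes that have disappeared. Controls are essential because Utricularia and Genlisea evolve unusually fast genome-wide.

In weeks 1 and 2, run BUSCO, keep one isoform per gene, run OrthoFinder and build the species tree. Start this before the student arrives if possible, and take five genes through to RELAX as a pilot.

Spend weeks 3 to 5 on orthology. Split large families into orthologous clades using IQ-TREE, retaining lineage-specific duplicates but flagging them, since duplication itself can relax selection. Score transcriptome absences as unknown. Call losses only from genomes, after miniprot searches and synteny checks. Align with MACSE, recording and masking stops and frameshifts.

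In weeks 6 and 7, run RELAX on candidates with at least four or five carnivores, plus about 300 controls matched for length, expression and taxon coverage. Label carnivore branches, including internal ones, as test. Then test each genus against the same non-carnivorous reference, leaving the other carnivores unlabelled. Pinguicula retains roots while the other two genera lack them, and one lineage can drive a significant pooled K that points the wrong way for another. If sampling is thin, combine the rootless genera, and treat nonsignificant results as inconclusive.

Use weeks 8 to 10 to inspect alignments, repeat significant fits for convergence, rerun without duplicates and write up. Report K and Benjamini-Hochberg q for the family and each subgroup, plus taxon count, copy number and loss status. Avoid a family-wide claim for genes where directions conflict. Your main result is whether candidates have lower K than controls, although the family's single origin of carnivory limits causal claims.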